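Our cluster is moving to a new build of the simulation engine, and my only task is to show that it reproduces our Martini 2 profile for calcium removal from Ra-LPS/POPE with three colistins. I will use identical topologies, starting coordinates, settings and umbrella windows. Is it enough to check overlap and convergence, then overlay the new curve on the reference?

A hasty verdict could blame the build for differences that are only sampling noise, so put uncertainties on that overlay. Otherwise, your plan is enough.

Martini 2 LPS patches do freeze as calcium is withdrawn, and they do so sooner with colistin. That confounds comparisons between loadings meant to reveal how the peptide affects calcium displacement. You are asking whether identical inputs give the same profile, so any freezing belongs to the behavior the new build should reproduce. You have no need to screen out windows or bring in a second force field.

Run the full set for the same duration as the reference, discard the same equilibration period, and reconstruct both profiles with the same analysis settings. Check overlap and convergence, set a common zero, and estimate errors from independent repeats or sufficiently long blocks. Individual trajectories can diverge through rounding differences, so judge the curves, including their minima and curvatures. Accept the build for this calculation when they agree within sampling error.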